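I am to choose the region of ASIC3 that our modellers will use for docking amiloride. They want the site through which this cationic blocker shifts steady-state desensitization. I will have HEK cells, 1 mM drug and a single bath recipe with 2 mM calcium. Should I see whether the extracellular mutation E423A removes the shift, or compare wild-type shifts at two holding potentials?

Calcium strongly affects the size of the shift, but with one bath recipe it won't confound either comparison.

What bothers me is that the first option alters a working machine and assumes that only one thing breaks. Functions share parts, so they often fail together. I remember the RNA export protein Rev, in which a mutation used to stop copies from associating also keeps them from accumulating in the nucleus, making association seem more necessary than it is.

E423A could likewise remove the shift by disturbing desensitization, with binding intact. Indeed, it is known to move the drug-free midpoint by half a pH unit or more. I could send the modellers to the wrong domain.

I'll use voltage. Amiloride's shift nearly disappears at positive potentials, where block weakens, probably because drug in the pore obstructs desensitization. Its slowing of current decay persists, so I must test each effect separately. At −70 and +50 mV, with the same pipette solution, I'll condition for 20 seconds with or without drug and test at pH 6 without it. If the shift falls from roughly half a unit to 0.1, I'll propose the outer pore as a candidate.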